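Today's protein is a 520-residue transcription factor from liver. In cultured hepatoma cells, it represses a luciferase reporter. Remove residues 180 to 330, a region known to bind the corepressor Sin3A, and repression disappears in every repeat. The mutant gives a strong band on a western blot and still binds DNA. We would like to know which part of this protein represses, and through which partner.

You may want to answer Sin3A, but so far we know only that this mutant is inactive. Cutting out 151 residues can disable a repression element sitting intact next door. Neither the blot nor DNA binding would reveal that.

So truncate one isoform progressively from both ends, and find the smallest piece that represses, keeping each piece tagged and tethered to the promoter. Then cover 180 to 330 and both flanks with 20-residue deletions, leaving no gaps. Score each as (mutant − empty vector)/(wild type − empty vector), within one experiment.

Suppose only a flanking deletion kills repression, and that flank works without the suspected region. Then the activity belongs to the flank. An inactivating deletion inside the region would support your first guess.

Either way, refill the gap with scrambled or unrelated residues of equal length. If repression returns, the segment probably supplies spacing. If it doesn't, sequence probably matters. Ask this afresh for every activity.

Once the required segment falls within your smallest active piece, consider partners that bind there, and test each with several contact mutations.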